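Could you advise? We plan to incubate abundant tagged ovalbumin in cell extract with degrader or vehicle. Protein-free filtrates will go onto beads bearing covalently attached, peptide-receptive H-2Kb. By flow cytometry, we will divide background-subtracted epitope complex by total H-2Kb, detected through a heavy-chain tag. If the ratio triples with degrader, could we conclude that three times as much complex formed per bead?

You needn't fear extract proteases stripping the beads, because filtration removes them.

Your design does resemble a risky one, in which treatment alters the denominator and so disguises the effect. In living cells, degrading an abundant antigen can raise total surface H-2Kb, probably because extra peptides let more molecules leave the endoplasmic reticulum and survive. Dividing by that total understates induction.

That requires a way of gaining or losing H-2Kb. Your beads carry a fixed number of heavy chains, and the tag counts them whether loaded or empty. So divide as planned. With staining in its linear range, a tripled ratio means three times as much epitope complex per bead.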